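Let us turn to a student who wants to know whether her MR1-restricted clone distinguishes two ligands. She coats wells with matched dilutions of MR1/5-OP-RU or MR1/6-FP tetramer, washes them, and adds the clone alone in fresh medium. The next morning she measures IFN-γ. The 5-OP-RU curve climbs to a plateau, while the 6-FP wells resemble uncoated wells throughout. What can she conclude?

Her signal comes from T cells directly recognizing tetramer on plastic. Now, when would we worry about that control? If soluble MR1/6-FP is given to dendritic cells, high doses can activate a clone that ignores it on a plate, so such cultures need their own control titration.

But look at her wells. They contain only the clone, with no dendritic cells to take anything up, and she has measured the control at each dose. She can subtract background, fit her curve as usual, and conclude that direct recognition is ligand-specific across this range.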